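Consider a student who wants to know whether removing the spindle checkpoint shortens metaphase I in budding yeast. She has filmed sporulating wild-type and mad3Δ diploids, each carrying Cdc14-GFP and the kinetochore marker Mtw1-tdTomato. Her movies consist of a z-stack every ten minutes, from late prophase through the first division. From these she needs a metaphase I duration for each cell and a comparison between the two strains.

Movies of this kind record two visible changes. Kinetochores, dispersed during prophase, gather into one cluster and then split into two as the spindle forms. Later, the phosphatase Cdc14 leaves the nucleolus, and its compact green signal spreads out. That release is the standard marker of anaphase I.

The marker becomes unreliable in cells lacking MAD1 or MAD2. They often release Cdc14 before their kinetochores split, so anaphase must be scored by bulk loss of the cohesin Rec8. The student's mutant, however, is mad3Δ, which keeps the normal order of events. Cdc14 release is suitable for both her strains, and she can analyze the movies she has.

1. Select cells that are still in prophase when the movie begins, so that the start of each interval is visible.
2. Record prophase exit, t0, as the first frame in which the dispersed Mtw1 signal has reclustered.
3. Record metaphase I entry, t1, as the first frame in which that cluster has split in two.
4. Record anaphase I onset, t2, as the first frame of Cdc14 release from the nucleolus, using one criterion for both strains.
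5. Calculate metaphase I duration as t2 − t1 for each cell. Tabulate t1 − t0 and the total, t2 − t0, beside it, and note any cells that had not reached anaphase when filming ended.
6. Plot the individual durations by genotype, and compare the strains across independent sporulations. Remember that each event is located only to within one ten-minute frame.

If t2 − t1 is consistently smaller in the mutant, she can report that deleting MAD3 shortens metaphase I, as expected when the checkpoint no longer delays anaphase. She needs no additional reporter to draw that conclusion.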